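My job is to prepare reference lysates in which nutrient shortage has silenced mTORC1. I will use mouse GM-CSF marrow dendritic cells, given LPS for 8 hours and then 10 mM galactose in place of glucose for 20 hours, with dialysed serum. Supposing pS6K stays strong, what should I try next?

I would have cut one input and inspected only the output. Any alternative supply could then make that input look irrelevant. A soil bacterium missing its first antibiotic gene can still protect roots, probably by finishing the compound from an intermediate in its surroundings.

My cells have their own alternative: in galactose they respire more, so AMPK senses no energy shortage and leaves mTORC1 running. Moving on to another nutrient would mean abandoning glucose for the wrong reason.

Galactose replacement does not reproduce glucose withdrawal, so I should try 0–2 mM glucose with no substitute, on the same schedule. I will check viability and look for higher pACC, with pS6K falling towards a 20 nM rapamycin control. I won't accept lysates on HIF1α loss alone, since galactose causes that with mTORC1 still active.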